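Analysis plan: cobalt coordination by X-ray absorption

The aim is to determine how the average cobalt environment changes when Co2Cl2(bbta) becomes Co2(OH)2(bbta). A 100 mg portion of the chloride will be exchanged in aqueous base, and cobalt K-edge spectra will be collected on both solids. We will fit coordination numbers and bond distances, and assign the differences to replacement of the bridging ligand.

The spectra average over all cobalt, and KOH exchange can leave significant Co(OH)2, which would bias the fits despite complete chloride loss. Diffraction evidence for this is slim and differs across laboratories, so our sample will be checked directly.

To largely avoid the impurity, we will perform three 24-hour soaks in fresh 1 M aqueous ammonia (100 mL each, room temperature), followed by water washes until no longer basic. We expect synchrotron powder diffraction to show little or no Co(OH)2, and will fit only spectra from material lacking its reflections.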